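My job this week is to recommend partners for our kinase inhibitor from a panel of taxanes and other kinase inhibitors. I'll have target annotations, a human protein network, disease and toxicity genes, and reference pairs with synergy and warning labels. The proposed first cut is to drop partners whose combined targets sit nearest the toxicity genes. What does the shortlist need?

That cut could cost me good partners. With these classes on STRING, synergistic unflagged pairs sit nearer both toxicity and disease genes than antagonistic flagged pairs in most cancers. I need to propagate from pooled targets by random walk, then test the top-ranked genes for enrichment. That mostly gives the synergistic group higher disease scores and the flagged group higher general toxicity and liver scores, though heart and nerve scores stay inverted. I could still be seeing synergy or class instead of harm. I'll compare by enrichment, and drop nobody on safety grounds before checking both methods on matched, held-out pairs.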